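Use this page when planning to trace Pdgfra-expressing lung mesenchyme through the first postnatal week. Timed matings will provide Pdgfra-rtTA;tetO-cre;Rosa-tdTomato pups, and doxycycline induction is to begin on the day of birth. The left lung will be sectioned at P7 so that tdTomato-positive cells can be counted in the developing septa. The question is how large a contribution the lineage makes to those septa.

The number of red cells depends on how the drug is delivered: in bench experience with these mice, feeding the dam alone labels far fewer cells than injecting the pups too. Poor transfer in milk or slow buildup in the dam may be responsible, and direct injection helps either way.

1. Leave pregnant females on ordinary chow. Starting earlier would label prenatal populations and change the question.
2. Prepare doxycycline at 10 mg/mL in sterile saline and weigh each pup at P0. Calculate microliters as 100 mg/kg × weight in grams ÷ 10 mg/mL, so that the dose follows body size. A 1.5 g pup receives 15 µL.
3. Inject every experimental pup once, intraperitoneally, that day. This is the essential step, because missed cells make the septal contribution look too small. Injecting the dam instead would still rely on milk.
4. Use a 30-gauge or finer needle and inspect the site, because a small leak is a large part of such a small volume.
5. Supply the dam with chow containing 625 mg doxycycline per kg of food from P0 until collection, to continue induction. Cells can become labeled throughout the week, so do not report a pulse at birth.
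6. Process undosed animals of the same genotype alongside. They should contain only rare red cells, confirming that labeling depends on the drug.
7. At P7, calculate efficiency as red Pdgfra-expressing cells divided by all Pdgfra-expressing cells. Do not substitute the share of red cells with a fate marker, which can be the same whether labeling is sparse or thorough.
8. If coverage is poor, review injection technique, drug and genotypes to exclude simple faults. Repeat dosing is then the first thing to try.

Base the septal counts on pups that received both the P0 injection and the week of maternal chow.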